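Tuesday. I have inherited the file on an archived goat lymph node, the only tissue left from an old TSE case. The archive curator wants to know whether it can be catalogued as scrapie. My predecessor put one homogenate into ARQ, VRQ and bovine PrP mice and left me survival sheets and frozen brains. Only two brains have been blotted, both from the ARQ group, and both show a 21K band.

Two brains cannot settle this for me, because BSE itself sometimes emerges as 21K. I cannot borrow reassurance from another ARQ line where BSE always looks 19K, since matching PrP does not guarantee matching behaviour. I need every positive brain typed, with both references for each line.

My main evidence will be relative transmission. After removing negatives lost before day 100, I will multiply each line's positive fraction by a score for its positives' mean survival: 1.00 under 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and 0.17 beyond. If VRQ falls below both ARQ and bovine, I will flag BSE. Predominantly diglycosylated PrP in bovine mice would strengthen that flag.

Lymph node may have a low titre, which could distort the ranking. The rule also has little validation, and none for mixtures, so I will check it on our references. I will write "scrapie" only if ranking and blots agree on it. Conflict or poor transmission throughout means "inconclusive".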